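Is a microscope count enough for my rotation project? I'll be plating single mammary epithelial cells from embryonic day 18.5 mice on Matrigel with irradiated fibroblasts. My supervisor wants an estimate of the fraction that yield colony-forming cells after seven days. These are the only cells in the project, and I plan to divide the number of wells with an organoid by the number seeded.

Yes, that is enough for these cells. Counting by eye goes wrong with adult CD61+ luminal cells, where roughly half the wells containing colony-forming cells show no organoid. Comparisons involving them need a pilot in which all wells are replated. You are estimating a frequency for fetal cells alone, and under these conditions the gap between visible counts and replating is negligible. Go ahead and score on day 7, divide organoid-positive wells by seeded wells, and state that your estimate is based on visible organoids.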